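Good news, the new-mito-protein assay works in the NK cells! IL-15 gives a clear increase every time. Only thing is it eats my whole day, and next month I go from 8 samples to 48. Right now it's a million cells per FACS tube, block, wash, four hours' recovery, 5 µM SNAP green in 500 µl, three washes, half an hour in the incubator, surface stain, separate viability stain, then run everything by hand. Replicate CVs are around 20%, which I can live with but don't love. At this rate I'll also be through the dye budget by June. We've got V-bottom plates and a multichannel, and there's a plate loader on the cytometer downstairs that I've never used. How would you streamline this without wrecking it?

I'd move everything into your V-bottom plates, with 200,000 cells per well and 50 µl labelling reactions. Even at 5 µM, 48 wells use 12 nmol of dye, against 20 nmol for your eight tubes now.

First, titrate 0.5, 1, 2.5 and 5 µM on cells with and without IL-15, alongside your tube protocol. Take the lowest concentration that preserves the fold increase and separation from background, quite possibly 1 to 2.5 µM. If resting cells get too dim, stay at 5 µM, since volume provides most of the saving.

Test the half hour in the incubator too. It lets free dye escape, but mitophagy can remove labelled protein that quickly in activated T cells, and might in NK cells. Read both conditions straight after cold washes and after 30 and 60 minutes at 37 °C, subtracting matched freshly blocked controls. If the signal holds, keep the half hour. If it falls, and 20 nM bafilomycin A slows the loss, turnover is affecting your readout, so skip the warm step and read promptly, provided background allows.

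Keep the block and four-hour recovery unchanged, recovering in 200 µl. Wash three times after blocking, because plate washes are smaller and leftover blocker suppresses the new signal. Use 200 µl per wash, spin at 400 g for three minutes and flick once. After labelling, wash twice in cold buffer. Restore the third wash if background rises. Then combine antibodies and fixable viability dye in 50 µl of protein-free PBS for 20 minutes on ice, wash and resuspend in 150 µl.

Get trained on the loader with spare cells, and run your pilot downstairs since settings won't transfer. Start with 100 µl at about 1 µl per second, with mixing and rinsing, aiming for 10,000 live NK cells. Allow around 90 minutes, keeping the plate cold if possible. If signal drifts over that time or you'd rather run next morning, try fixing in 2% formaldehyde for 15 minutes, checking once against unfixed cells. If the loader misbehaves, cluster tubes let you keep multichannel handling.

Master mixes and simultaneous additions should help your CVs. Keep each donor's conditions on one plate, spread treatments across the run order and fill the outer wells with PBS. That leaves 60 wells, enough for your samples plus unblocked, no-dye and freshly blocked controls. Do a 16-sample rehearsal first, as flicking is where you're likeliest to lose cells.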